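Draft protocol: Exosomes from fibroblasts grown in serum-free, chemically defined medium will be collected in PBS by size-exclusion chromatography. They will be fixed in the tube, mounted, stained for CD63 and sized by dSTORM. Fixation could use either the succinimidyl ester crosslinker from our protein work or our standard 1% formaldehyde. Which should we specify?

Comments: Contamination with bovine vesicles is the usual concern, but this medium contains no serum. More troubling is that every diameter comes after a chemical treatment, and preservation can reshape what it preserves. X-ray measurements of resin-embedded muscle, for instance, give filament spacings well below those of fresh tissue.

Freely moving vesicles could instead be bound together and scored as larger ones. Formaldehyde clumps suspended synaptosomes despite short, cold exposure and glycine, probably because its reactions cannot be fully stopped. The ester crosslinker EGS adds no visible clumping to those. I favour the ester, provisionally, since it is untested on exosomes.

1. Work promptly and avoid pelleting, as particles may aggregate before fixation.
2. Fix with 2–2.5 mM EGS for ten minutes, then quench with 50 mM glycine for thirty minutes at 4°C.
3. Allow an hour on positively charged glass, without spinning, and confirm attachment.
4. Compare sizes with equally loaded unfixed and formaldehyde aliquots. An acceptable fixative should match the unfixed one.
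5. Process a mixture of separately dyed aliquots, and look for two-coloured objects.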